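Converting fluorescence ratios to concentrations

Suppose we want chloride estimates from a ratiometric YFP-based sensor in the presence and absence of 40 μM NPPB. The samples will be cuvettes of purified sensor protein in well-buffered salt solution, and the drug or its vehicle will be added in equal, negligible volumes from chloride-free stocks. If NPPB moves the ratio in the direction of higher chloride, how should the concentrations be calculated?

Start with what produces the reading. The ratio R depends on the chloride concentration C around the protein, and on the response of the protein and optics under the measurement conditions. Write R = f(C) for vehicle and R = g(C) for drug. A changed ratio means that C has changed, that g differs from f, or both.

In cultured hippocampal neurons, the first possibility deserves attention. NPPB raises their baseline signal, and evidence from a few cells, without accompanying pH measurements, points to real chloride entry. That is possible because a membrane separates the sensor from an outside supply of chloride. Whether the drug promotes influx or hinders extrusion, it needs a compartment to fill.

Here the protein is free in solution. For an amount of chloride n in a volume V,

C = n/V.

The addition supplies no chloride and leaves V effectively unchanged, so C is the same before and after. The entire shift therefore comes from the difference between f and g. It is an effect of the drug on the measurement, and ordinary calibration with matched standards handles it.

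First, prepare chloride standards spanning the sample range in the sample buffer, with vehicle in one series and 40 μM NPPB in the other. Second, subtract the corresponding protein-free blank from each fluorescence channel and form the ratios. Third, fit each series. For single-site binding,

R = (R₀K + R₁C)/(K + C),

where R₀ is the chloride-free ratio, R₁ is the saturated ratio and K is the apparent half-saturation concentration. Fourth, rearrange to obtain

C = K(R − R₀)/(R₁ − R).

Treat the shift as a drug artifact, and calculate the NPPB samples from the NPPB fit and the vehicle samples from the vehicle fit.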